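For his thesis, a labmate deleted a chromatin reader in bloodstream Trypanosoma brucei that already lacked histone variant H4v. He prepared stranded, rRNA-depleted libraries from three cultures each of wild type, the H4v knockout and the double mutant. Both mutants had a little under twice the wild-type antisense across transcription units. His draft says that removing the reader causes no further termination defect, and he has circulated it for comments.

Every library behind this claim was made by rRNA depletion. That preparation shows the broad H4v effect well, but can conceal additional defects. Even cells lacking H3v, H4v and base J together resemble the H4v knockout in depleted RNA, although their poly(A)-selected antisense rises throughout the units. The local peaks of J loss likewise need poly(A) selection.

The probable explanation is that baseline antisense is 10–100 times higher after depletion. When a proportion f increases k-fold, the total moves by a factor of 1 + f(k − 1). Tripling a 3% component adds only 6%, however deeply he sequences. I recommend these revisions.

1. Obtain both library types from the same RNA for all nine cultures, one stranded and oligo(dT)-selected, the other stranded, random-primed and depleted. This is the essential change. Keep the depleted data, because selection alone would largely miss the H4v effect.
2. Tabulate the two strands across full chromosomes in 5 kb bins advanced by 1 kb, enlarging sparse bins. Assign antisense from unit orientation, noting that readthrough between head-to-tail units counts as sense.
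3. Use reads per million mapped reads, since normalizing to antisense totals or unit interiors removes uniform increases. Within each preparation, divide each mutant by wild type, then compare double with single.
4. Overlay unit boundaries and assess termination-site peaks independently of whole-unit shifts.
5. Verify stable sense coverage and measure the wild-type antisense gap between preparations, as the expected size rests on limited evidence. His H4v knockout controls for depletion, and a J-null line would control for selection.
6. State the RNA fraction beside each conclusion.

For now, he can write that no additional increase was detected in depleted RNA. Should one emerge only in poly(A) RNA, he will need a nascent RNA assay to tell readthrough from changes in processing or stability.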